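When an outcome has several requirements, evidence that one is met tends to exaggerate success, because the others can fail unnoticed.

Pseudomonas bacteria need two secreted enzymes to grow well on milk protein. A clear halo on milk agar mainly reveals the first. Mutants that borrow the second from their neighbours still make halos, and so get counted as cooperators.

Respiratory complex IV needs many subunits, but a common antibody mixture detects only one. In patients with mitochondrial ribosome defects, that one can remain abundant, possibly thanks to its long life, while its partners dwindle. A deficient enzyme is then declared healthy.

**Exercise**

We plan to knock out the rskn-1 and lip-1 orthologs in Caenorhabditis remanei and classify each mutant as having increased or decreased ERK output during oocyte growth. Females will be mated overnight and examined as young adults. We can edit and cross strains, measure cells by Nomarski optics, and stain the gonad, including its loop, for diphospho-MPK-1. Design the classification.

**Solution**

The tempting assay covers just one requirement. Like the halo or the lone subunit, phosphorylated MPK-1 leaves others untested: the kinase must act in the right place and have substrates to act through. Sorting by brightness could put a weakened pathway in the "increased" class.

That needs checking in C. remanei, but in C. elegans, extra loop signal is demonstrably insufficient. Removing rskn-1 produces it while suppressing activated Ras and enhancing weak mpk-1. Ras-driven small oocytes are attributed to premature activation in early pachytene.

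Therefore, stain distinguishably labeled genotypes together, set exposure on wild type, and record early pachytene, midpachytene, loop and proximal oocytes separately. Combine each knockout with weak mpk-1 and with activated let-60, at 20 and 25 °C. Assign "decreased" if it worsens the first oocyte defect and relieves the second, and "increased" for the converse. Laboratories dispute the direction for lip-1 even in C. elegans, so leave it unassigned until these measurements are in.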